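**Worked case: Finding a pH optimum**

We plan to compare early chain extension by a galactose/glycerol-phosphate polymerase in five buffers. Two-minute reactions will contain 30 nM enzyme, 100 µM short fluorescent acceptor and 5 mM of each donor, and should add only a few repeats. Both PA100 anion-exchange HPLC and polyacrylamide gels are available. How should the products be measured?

Donor exhaustion is the customary concern, but a fiftyfold excess comfortably covers a few repeats.

More important is that closely related molecules must be distinguished by how they migrate. Wherever two species move alike, the familiar one tends to be assigned the whole signal. An oligonucleotide drug in an albumin-sized plasma peak seems to be carried by albumin, yet that peak survives albumin's removal, possibly through similarly sized carriers.

On the PA100 column, the familiar species is the acceptor. Adding galactose makes it elute sooner, adding glycerol-phosphate makes it elute later, and five complete repeats can nearly co-elute with it. Good buffers could therefore look as unproductive as bad ones.

Use a 25% polyacrylamide gel, reserving HPLC for single transfers or longer chains. Load quenched samples mixed equally with 2 M sucrose, alongside unreacted acceptor and a no-acceptor reaction. Verify with known short products that the gel resolves the lengths of interest. Image the tag first, because Alcian blue and silver may miss very short chains, then stain and compare the ladders across buffers.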